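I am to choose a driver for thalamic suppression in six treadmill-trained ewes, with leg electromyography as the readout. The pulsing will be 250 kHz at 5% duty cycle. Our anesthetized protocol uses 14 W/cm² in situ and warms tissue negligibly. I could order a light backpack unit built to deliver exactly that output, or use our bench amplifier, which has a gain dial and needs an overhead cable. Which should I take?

Heating is what everyone will ask about, but neither driver need exceed an exposure that barely warms the tissue.

What bothers me more is that the backpack locks in a number chosen when the subjects had no way of objecting. An unconscious animal lies still for tolerable and intolerable stimuli alike, so a setting can pass every physical test and yet prove unusable once behavior is allowed back.

My ewes have to walk evenly while I look for a fall in muscle amplitude of perhaps 2–4%. Any jerk during sonication would contaminate just the segment I need. With a fixed output, I could only keep the spoiled records or drop the animals, and I might lose nearly the whole group.

That risk is real for sheep. Awake, most shake their heads or move abruptly at pulse-average intensities that are uneventful under anesthesia, even at this duty cycle. Scalp sensation is a plausible explanation, but nobody knows.

So I'll put up with the cable and take the bench amplifier. Each ewe will get a test of about ten seconds before any recording, repeated at lower gain until she shows no reaction. I expect to finish near 5 W/cm², about a third of the original, where suppression can still be measured. I'll make sure the dial reaches 1.5 for the occasional sensitive ewe, and log each animal's value for reuse in her off-target controls.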